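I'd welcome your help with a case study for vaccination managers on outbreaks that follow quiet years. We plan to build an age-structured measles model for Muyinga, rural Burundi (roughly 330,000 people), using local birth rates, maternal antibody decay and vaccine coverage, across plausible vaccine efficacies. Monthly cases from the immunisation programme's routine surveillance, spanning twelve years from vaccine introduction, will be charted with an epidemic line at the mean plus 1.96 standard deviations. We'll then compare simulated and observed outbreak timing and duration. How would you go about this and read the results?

The natural reading of quiet years followed by an outbreak is a honeymoon effect: vaccination suppresses transmission while unprotected children accumulate. Muyinga would have roughly 15,000 births annually. At an illustrative 60% coverage and 85% efficacy, about 7,000 children a year would remain unprotected. Run the model to its pre-vaccine pattern, add recorded coverage, and compare outbreak timing and duration across efficacies, using the epidemic line as a descriptive marker.

Could changing reporting completeness create the same pattern? It would have to rise severalfold for some months and then fall back. Ordinary drift in routine surveillance alters peak heights much more than their dates, and extra reporting during an outbreak amplifies a peak that is already real. Your comparison rests on timing and duration, so it should hold up well.

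If the model reproduces the lull and rebound across plausible efficacies, accumulation of susceptible children is a sound explanation. Tell managers that outbreaks can follow quiet years even when the vaccine works, and that those years are the time for higher coverage and catch-up campaigns.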